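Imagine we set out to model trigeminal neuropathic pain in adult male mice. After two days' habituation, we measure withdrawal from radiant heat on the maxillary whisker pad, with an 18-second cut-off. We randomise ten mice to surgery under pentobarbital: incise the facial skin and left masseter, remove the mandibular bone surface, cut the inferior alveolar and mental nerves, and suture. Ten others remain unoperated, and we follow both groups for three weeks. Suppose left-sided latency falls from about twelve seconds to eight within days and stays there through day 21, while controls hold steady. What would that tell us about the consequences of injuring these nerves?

Let's follow the mouse. It wakes from pentobarbital with a numb lower lip and chin, a cut cheek, a sore masseter and a bone wound. For the first few days, chewing hurts and inflamed tissue drives the trigeminal nucleus. Its whisker pad still senses heat, because the infraorbital nerve is intact. Our unoperated controls experience none of this, so could the surgical approach alone explain the faster withdrawal?

Early on, it could contribute. But the skin closes and acute inflammation subsides over roughly one to two weeks, so wound-driven sensitivity should fade. Bone remodels for longer, but to explain our result, a small healing mandibular defect would have to maintain the whole four-second drop in another trigeminal division through day 21. Without infection or persistent dental damage, that is unlikely. The cut axons, meanwhile, remain injured and can keep sensitising neighbouring neurons in the ganglion and brainstem.

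At each test, the mouse is also handled and confined, but the steady controls argue against repeated testing causing the fall. By the later sessions, the anaesthetic is long gone, and we are measuring a largely healed animal with a persisting nerve lesion.

So we would conclude that the operation produces lasting heat hypersensitivity outside the cut nerves' territory, most likely because of the nerve injury. We cannot assign the first few days specifically to transection, and a sham group with the same exposure would be needed to separate the contributions formally. The result does not distinguish ganglionic from central mechanisms or demonstrate spontaneous pain.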